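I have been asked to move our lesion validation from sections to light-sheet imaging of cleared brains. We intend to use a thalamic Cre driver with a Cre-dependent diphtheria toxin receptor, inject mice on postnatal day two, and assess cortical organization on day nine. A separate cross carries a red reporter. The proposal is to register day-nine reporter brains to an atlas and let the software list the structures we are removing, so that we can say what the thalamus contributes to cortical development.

A quick list from day-nine brains could call a structure spared when it is actually depleted. That happens with Slc6a4-Cre (208Ito): R26-EYFP faintly labels somatosensory layer 6 at birth and no longer does a week later, yet dosing the R26-DTR cross at birth removes roughly half the Tbr1-positive neurons there. Direct killing is the likely cause, though lost thalamic connections could also kill the cells or suppress the marker. Our reporter and ages differ, so I need to check our own system.

First, I will image reporter brains on day two as well as day nine. I will inspect the raw planes, since an automatic threshold could discard dim cells.

Second, I will count every population labeled at either age, using a cell-type marker, in ablated pups and toxin-treated Cre-negative littermates. For cortex I can cut virtual strips 850 μm wide and of constant thickness. Each population gets 100 × ablated count / control count. These two steps matter most, because a label only tells me where to look, and a weakly labeled region may barely change.

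Third, if anything unintended is depleted, I will stain it for the receptor on day two. To time the loss, I will stain for dying cells in separate pups each day. Even that schedule can miss a deficit, so the survivor counts will decide.

Fourth, for a mixed lesion, I will reproduce the thalamic part without the driver. Electroporating the receptor into thalamus at embryonic day 11.5 works with dosing at birth, and I would verify the lesion on our schedule. Variable transfection means I can compare the direction of the effect but not its size.

Fifth, I will ablate the unintended population alone. For layer 6, bench experience suggests cortical electroporation at the same embryonic age. I will trust a negative result only after confirming comparable depletion.

Everything labeled on day two stays on my list of possible casualties until its count clears it.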